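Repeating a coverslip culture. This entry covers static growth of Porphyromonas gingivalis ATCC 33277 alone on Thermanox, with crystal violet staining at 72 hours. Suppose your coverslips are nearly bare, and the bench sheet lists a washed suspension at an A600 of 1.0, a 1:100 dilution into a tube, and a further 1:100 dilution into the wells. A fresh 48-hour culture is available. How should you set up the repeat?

1. Calculate the density in the wells. Two successive hundredfold dilutions of this suspension give an A600 of 0.0001, which is one hundredth of the working density of 0.01. The sheet contains one dilution too many.

2. Choose the direction of the correction. Heavy seeding can suppress biofilm when this strain grows alone on Thermanox, but that concern arises with inocula above 0.01. These wells received far less, so the ordinary response of adding more cells is right. It restores a condition known to work.

3. Wash the fresh culture once in PBS and measure it again, so that the dilution rests on a current reading. If it reads 1.0, add 0.1 mL to 9.9 mL of pre-reduced brain heart infusion containing hemin and menadione.

4. Keep the normal schedule of 72 hours under anaerobic conditions, with about three-quarters of the medium renewed daily and one gentle PBS rinse at the end. The corrected density tolerates this handling.

5. Dispense the suspension onto the coverslips without diluting it again, and run the repeat at 0.01.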